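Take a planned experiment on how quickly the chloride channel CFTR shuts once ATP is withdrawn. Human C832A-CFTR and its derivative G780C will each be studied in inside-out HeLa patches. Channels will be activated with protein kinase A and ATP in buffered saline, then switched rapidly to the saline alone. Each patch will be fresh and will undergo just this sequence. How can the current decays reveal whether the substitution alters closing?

Once ATP is gone, new openings essentially cease. If open channels close at rate k, their number N obeys dN/dt = −kN. Current therefore follows

I(t) = I₀ exp(−kt) + L,

where I₀ is the initial channel current and L is leak.

In a general cysteine experiment, we can write

k(mutant) = k(untreated parent) × M × B × S.

Here M is the substitution's effect, B is a modifying reagent's effect on the parent, and S is its additional effect through the new cysteine.

With a reagent present, B cannot be assumed to equal one. In HeLa patches, for example, MTSET increases the current of C832A-CFTR itself two- to threefold. Because labs disagree on such background responses, reagent users should measure their own.

These patches meet only saline, ATP and kinase, so B and S both equal one by definition. This leaves

M = k(mutant)/k(untreated parent).

No reagent control is required. Fit each decay, average the rates for each construct, and report their ratio with its uncertainty as the effect of G780C.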